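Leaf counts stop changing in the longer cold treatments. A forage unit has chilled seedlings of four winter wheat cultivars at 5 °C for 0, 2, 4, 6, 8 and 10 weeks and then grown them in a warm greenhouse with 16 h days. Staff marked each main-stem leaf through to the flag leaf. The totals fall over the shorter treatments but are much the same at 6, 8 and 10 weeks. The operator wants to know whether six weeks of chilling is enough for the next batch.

The likely cause is that vernalization is saturated, and the plateau can be read in the usual way.

Level counts are misleading in timothy, where cold can greatly advance heading, or be required for it, while final leaf number hardly moves. That grass has to be classified by heading and tiller type at a stated photoperiod, and other forage grasses need their counts validated against heading. These plants, however, are winter wheat. Chilling makes the wheat apex switch sooner from leaves to spikelets, so final leaf number is an established measure of its response.

1. Calculate the mean final main-stem leaf number and its standard error for each cultivar and duration.
2. Plot the means against weeks of cold.
3. Take the shortest duration beyond which the count no longer falls as the saturation point.

Here that point is six weeks, to the resolution of the two-week steps. Report it together with the 5 °C chilling temperature and the 16 h growing days, and chill the next batch for six weeks.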